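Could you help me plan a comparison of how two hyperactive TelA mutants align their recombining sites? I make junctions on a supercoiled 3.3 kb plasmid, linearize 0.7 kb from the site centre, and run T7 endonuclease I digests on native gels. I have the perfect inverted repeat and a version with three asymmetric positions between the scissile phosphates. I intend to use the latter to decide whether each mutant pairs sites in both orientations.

First establish that your digest preserves orientation information. At perfect repeats, these junctions yield mainly separate arms even under mild conditions, as if cut on all four strands. Your three asymmetric positions are no guarantee against this. The same such site can give clear two-arm products or mostly single arms. Evidence is limited, and the reason is unknown.

1. For each mutant, purify the slow species from both substrates and digest them separately under identical conditions.
2. Look for arms at 0.7 and 2.6 kb. Either orientation produces these, so they cannot answer your question.
3. Include junction without nuclease to detect ordinary telomere resolution products, and unreacted linear DNA with nuclease to detect site cleavage.
4. If arms dominate, reduce the enzyme and take a time course. This may reveal two-arm products.
5. Read 1.4 and 5.2 kb bands, twice each arm, as joining of like arms. The 3.3 kb product contains one of each.

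If you recover only arms, report orientation as undetermined. Missing doubled bands would not then show that a mutant pairs sites only one way.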